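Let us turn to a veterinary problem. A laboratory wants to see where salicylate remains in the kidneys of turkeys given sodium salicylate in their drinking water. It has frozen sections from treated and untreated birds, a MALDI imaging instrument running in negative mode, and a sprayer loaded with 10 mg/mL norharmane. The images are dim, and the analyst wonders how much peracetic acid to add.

Most of you would reach for a serial dilution covering several orders of magnitude. Think about where its points would land. With this matrix, 1 mM hardly matters, about 5 mM can roughly double the signal, and 10 mM leaves you worse off than when you began. A single doubling takes you from benefit to harm, so big steps can miss the benefit entirely.

Walk through 2, 3.5, 5 and 7 mM, and include plain matrix. Put equal droplets of 1 mM salicylate on untreated turkey kidney, three per condition, dry them and spray. Your score is the mean intensity at m/z 137.02 divided by the plain-matrix mean.

Then go to the polarizing microscope. Tiny, evenly spread crystals accompany good signal, and too much additive gives bigger, irregular ones. Look on the kidney, because glass grows crystals differently. Choose an even layer whose improvement exceeds the droplet-to-droplet variation, and lean low when undecided.

Remember that 5 mM has only narrow support. For turkey tissue, it is a starting guess that this screen will test.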